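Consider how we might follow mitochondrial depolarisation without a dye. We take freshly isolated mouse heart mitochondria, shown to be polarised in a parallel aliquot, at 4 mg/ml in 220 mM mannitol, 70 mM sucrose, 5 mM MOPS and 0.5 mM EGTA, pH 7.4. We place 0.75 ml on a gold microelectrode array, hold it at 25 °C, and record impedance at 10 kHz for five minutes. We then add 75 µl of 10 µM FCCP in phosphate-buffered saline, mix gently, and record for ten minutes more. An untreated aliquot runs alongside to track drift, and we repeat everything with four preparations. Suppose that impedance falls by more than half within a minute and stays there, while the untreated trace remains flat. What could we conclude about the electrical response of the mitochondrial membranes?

We could conclude nothing about the membranes, because the saline carrying the FCCP is enough to explain the fall. Our medium is mostly uncharged sugar and conducts poorly, at roughly 0.2 to 0.3 mS/cm. We might suspect FCCP itself of changing this, but at about 0.9 µM it contributes almost no ions. Phosphate-buffered saline, however, is diluted only elevenfold, so it adds about 14 mM salt and raises the conductivity roughly five- to eightfold. Wherever solution resistance makes up most of the reading, we would expect impedance to drop by more than half on mixing and stay down, even with no mitochondria present. The untreated aliquot receives no salt, so it stays flat, and four preparations simply reproduce the same artefact.

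We should instead add FCCP from a concentrated ethanol stock diluted in the recording medium, compare it with an identical vehicle addition, and repeat both without mitochondria. Only a change beyond those controls, with depolarisation confirmed in a parallel aliquot, could we assign to the mitochondria.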